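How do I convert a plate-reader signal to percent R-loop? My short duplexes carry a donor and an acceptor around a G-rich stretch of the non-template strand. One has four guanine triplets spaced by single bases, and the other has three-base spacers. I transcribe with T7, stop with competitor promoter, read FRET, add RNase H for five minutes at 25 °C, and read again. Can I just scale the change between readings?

Those single-base spacers stand out. They favour a very stable G-quadruplex in the displaced strand, and R-loops containing one can partly withstand a short, cool digestion. Your difference could therefore miss more R-loop in that construct than in the other. FRET also reports folding, and a quadruplex can remain after the RNA is gone.

Take undigested material from the wells, add about 10 mM EDTA and 0.08% SDS, and run it unheated on a cold 10% native gel. Excite the acceptor directly. Your percentage is the sum of the two R-loop bands, divided by the entire lane's signal, times 100.

To identify them, swap GTP for ITP plus GMP, which should remove the pair, and for 7-deaza-GTP plus GMP, which should remove the upper one alone. Include untranscribed DNA slowly annealed in 100 mM KCl and 40% PEG-200, so you can exclude the quadruplex-only position.

Not everyone finds resistance, and enzyme source may matter. Test yours by sampling digests over time at both 25 and 37 °C alongside that marker.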